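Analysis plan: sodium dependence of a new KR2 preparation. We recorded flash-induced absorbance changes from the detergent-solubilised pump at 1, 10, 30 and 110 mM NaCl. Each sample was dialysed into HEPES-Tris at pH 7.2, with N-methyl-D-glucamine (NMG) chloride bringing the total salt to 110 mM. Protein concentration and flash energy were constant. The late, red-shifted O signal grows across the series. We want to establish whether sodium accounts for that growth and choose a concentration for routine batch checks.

The balancing cation is NMG, which is too bulky for KR2 to transport. Assignment becomes difficult when KCl fills that role, because potassium near 100 mM is weakly pumped and can add a small O signal that gets credited to leftover sodium. These buffers contain no potassium, and their pH and ionic strength match. We will therefore analyse the series as an ordinary sodium titration.

1. We will subtract the pre-flash baseline and average replicate traces.
2. We will measure peak O amplitude at the same wavelength throughout.
3. We will plot amplitude and its uncertainty against concentration, attributing the increase to sodium.
4. We will select the lowest concentration that gives a strong, reproducible signal.

No additional substitution buffer is needed. The result will be reported as sodium dependence of O accumulation, since that amplitude can change without a change in transport. Findings on ion dependence vary between laboratories, so whoever adopts this batch check should confirm the curve with a second preparation.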